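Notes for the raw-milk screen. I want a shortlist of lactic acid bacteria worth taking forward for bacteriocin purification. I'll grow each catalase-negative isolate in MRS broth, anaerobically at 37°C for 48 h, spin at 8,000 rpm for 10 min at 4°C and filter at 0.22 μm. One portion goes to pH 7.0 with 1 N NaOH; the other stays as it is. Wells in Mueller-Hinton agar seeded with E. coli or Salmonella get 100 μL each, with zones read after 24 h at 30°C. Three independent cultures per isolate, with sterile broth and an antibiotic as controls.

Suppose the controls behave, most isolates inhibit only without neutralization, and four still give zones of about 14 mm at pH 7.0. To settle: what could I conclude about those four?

Well diffusion detects any soluble inhibitor. Filtering removes the cells, and neutralizing converts lactic and acetic acids to their far weaker salts. The isolates that lose their zones at pH 7.0 are therefore most simply explained by acid, and they show that the salts alone do little here.

Could the remaining zones be hydrogen peroxide, given that the isolates lack catalase? They need oxygen to make it, and these cultures grow anaerobically. A short, cold spin in air should yield only traces, whereas a 14 mm zone against catalase-positive E. coli or Salmonella would take roughly millimolar levels or more. Peroxide is not a credible explanation under these conditions.

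If the zones recur in all three cultures, I can conclude that the four release a diffusible, bacteriocin-like activity that acidity does not explain and that inhibits the Gram-negative indicators showing zones. All four go on the shortlist. Calling the activity a bacteriocin waits on showing that it is a peptide, so purification will begin with a protease sensitivity test, followed by ammonium sulfate precipitation and activity-guided fractionation.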